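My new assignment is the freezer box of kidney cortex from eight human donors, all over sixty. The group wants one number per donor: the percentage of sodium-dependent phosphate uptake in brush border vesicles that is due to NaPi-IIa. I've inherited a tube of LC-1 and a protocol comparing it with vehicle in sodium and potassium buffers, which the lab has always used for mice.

Success in mice doesn't reassure me. LC-1 hits NaPi-IIb and NaPi-IIc too, and mouse kidneys barely use them. In these donors, they could pad my answer by 20–40 percentage points, possibly doubling it.

I'll get BAY-767, which is selective for NaPi-IIa, and run matched aliquots. After removing the potassium background, I'll have V from vehicle, S from BAY-767, and P from LC-1. The number the group wants is 100 × (V − S)/V. LC-1 still earns its place by splitting the rest into NaPi-IIb/c, 100 × (S − P)/V, and non-SLC34 uptake, 100 × P/V.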